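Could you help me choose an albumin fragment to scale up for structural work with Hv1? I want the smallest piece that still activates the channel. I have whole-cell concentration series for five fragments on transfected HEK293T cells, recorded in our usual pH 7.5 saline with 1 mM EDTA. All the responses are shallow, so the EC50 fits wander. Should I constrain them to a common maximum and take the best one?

Please record the series again before choosing. EDTA by itself shifts Hv1 activation by around −40 mV in HEK293T cells, after which even intact albumin may add nothing. Constrained fits could simply rank noise.

1. Switch to a bath without chelator or added divalents, and dialyze the fragments into it. This change matters most.

2. Compare that bath alone, with intact albumin, with 1 mM EDTA and with both, at identical pH. You will see how much response you were losing.

3. Titrate each fragment without chelator. Fit the current increase at 0 mV to ΔI = ΔImax × cⁿ/(EC50ⁿ + cⁿ), where c is concentration and n is the Hill coefficient. Expect intact albumin to need tens of micromolar for half its effect.

4. Test the leaders on H140A, which has weak zinc affinity, and on S3–S4 loop mutants. You want activity that survives the first change and depends on the loop.

5. Confirm association by FRET, including an unrelated protein of matching size.

Scale up only after those last checks, because a fragment that merely scavenges zinc could raise current without forming a complex.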